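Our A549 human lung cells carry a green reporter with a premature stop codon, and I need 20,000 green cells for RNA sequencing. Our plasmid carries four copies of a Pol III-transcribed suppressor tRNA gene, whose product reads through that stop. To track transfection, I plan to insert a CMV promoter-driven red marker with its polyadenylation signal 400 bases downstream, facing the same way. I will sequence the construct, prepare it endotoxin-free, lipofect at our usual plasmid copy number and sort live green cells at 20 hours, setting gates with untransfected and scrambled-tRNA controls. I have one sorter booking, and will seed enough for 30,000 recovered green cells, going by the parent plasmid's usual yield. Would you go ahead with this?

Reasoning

Seeding for 30,000 cells when 20,000 are needed allows the yield to fall by only a third, and that estimate comes from a different plasmid. So could adding the marker cost that much? The cassette adds roughly 1.5 kilobases, which at matched copy number should affect lipofection only modestly. Could the tRNA repeats recombine during cloning? Yes, but sequencing will reveal that. Red spillover into the green channel is also manageable with ordinary compensation and gating.

What happens once the plasmid reaches the nucleus? Each tRNA gene must keep its transcription factors bound while Pol III reinitiates repeatedly. The new construct puts a very strong Pol II promoter just 400 bases away, about two nucleosomes' distance, where it continually recruits proteins, remodels chromatin and twists the DNA. Does pointing it away from the tRNA genes protect them? Only partly, because the plasmid is circular. Pol II continues beyond a polyadenylation signal, sometimes for kilobases, so some polymerases could travel around the backbone and through the tRNA genes, disrupting their transcription. All four copies would be exposed together, even in a construct with a perfect sequence.

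Would less tRNA mean fewer sortable cells? The suppressor competes with release factors at the premature stop, so readthrough depends on its abundance. By 20 hours, cells have had limited time to make tRNA and accumulate mature green protein. A moderate reduction could push many below the gate while they still look brightly red. The planned controls would place that gate correctly, but could not recover the missing cells.

Is the marker even needed for this sort? A cell that turns green through suppression has already shown that it was transfected.

I would not commit the single booking to the new construct. Interference is far from certain, but I think losing more than a third of the yield is a realistic risk. Use the unmodified parent plasmid, whose yield you know, and sort on green with your planned controls.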